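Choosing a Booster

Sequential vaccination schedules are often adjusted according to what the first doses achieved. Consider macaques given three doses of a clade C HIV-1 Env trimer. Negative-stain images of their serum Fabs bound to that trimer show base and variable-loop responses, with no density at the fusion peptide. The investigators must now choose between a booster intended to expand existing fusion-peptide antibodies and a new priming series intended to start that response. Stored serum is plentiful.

The choice depends on whether the response is really missing, which the immunogen-matched trimer cannot establish alone. Antibodies to conserved gp41 sites may go unseen on it yet appear on a related trimer. Reduced binding by dominant strain-specific antibodies and reduced disassembly are plausible, untested explanations. How often responses are missed is unknown.

Before deciding, select a stable, native-like trimer that the macaques never received, that conserves the fusion peptide and that binds their sera in ELISA. Roughly 85% amino acid similarity is a starting point, although no optimum is known. Divide every animal's Fabs between the two probes, using 15 µg trimer and 0.5–1 mg Fab per overnight incubation. After size exclusion, image similar numbers of particles. Credit each animal with every epitope seen on either probe, since the second may miss gp120 responses.

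Base the schedule on this combined list. Fusion-peptide density on either trimer shows that there is a response to try boosting. If both maps are negative, run competition or epitope-mutant binding assays before committing months to new priming.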